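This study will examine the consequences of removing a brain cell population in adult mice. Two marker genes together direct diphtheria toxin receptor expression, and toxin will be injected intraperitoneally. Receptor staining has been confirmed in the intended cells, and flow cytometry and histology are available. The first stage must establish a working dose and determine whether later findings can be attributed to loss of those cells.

Select tissues from body-wide expression of both drivers, and sample them early across doses that include some too low to affect the brain. Escalating until the target disappears and then checking customary organs can miss a more sensitive population. With Tmem119 and Cx3cr1, lung interstitial macrophages are lost at roughly a tenth of the dose that reduces microglia.

Candidates will be ranked by current Cre protein and activity of the receptor's promoter, since lineage labeling overpredicts killing. Starting doses will be 0, 50, 150 and 500 ng per mouse, with toxin-treated receptor-negative littermates as controls. This range rests on one cross and will be retitrated for our drivers and lot.

Brain and candidate organs will be collected together on days 1, 3 and 7 and during the experimental window, because peripheral cells can recover within a week. Each population's absolute count will be divided by its time-matched vehicle mean, keeping interstitial and alveolar macrophages separate.

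If no dose is selective, the main study will include a low-dose group with verified peripheral loss and intact brain targets. A phenotype there will argue against an exclusively brain-based cause, although other high-dose effects will remain uncontrolled.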